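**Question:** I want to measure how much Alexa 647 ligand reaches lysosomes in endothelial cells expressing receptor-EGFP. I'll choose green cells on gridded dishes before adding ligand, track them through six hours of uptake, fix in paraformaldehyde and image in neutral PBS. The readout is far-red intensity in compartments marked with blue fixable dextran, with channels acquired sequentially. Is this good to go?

**Best answer:** Most people would ask about bleed-through, but sequential acquisition of such widely separated dyes deals with that.

What catches my eye is a signal read from behind membranes, where your bathing solution may never act and a target can seem absent. Fungal walls soaked in a signal-boosting radical can show no magnetic resonance gain, probably for want of penetration. Similarly, lysosomal GFP can stay dark in fixed, unpermeabilized cells, possibly from retained acid, and be misread as recycled or degraded receptor.

That may well happen in your dishes, but it can't change your answer. You use GFP only to choose cells beforehand, and Alexa 647 stays bright in acid.

Run it as written. Outline the dextran-positive compartments in your chosen cells, subtract the far-red background, and report the result as lysosomal ligand.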